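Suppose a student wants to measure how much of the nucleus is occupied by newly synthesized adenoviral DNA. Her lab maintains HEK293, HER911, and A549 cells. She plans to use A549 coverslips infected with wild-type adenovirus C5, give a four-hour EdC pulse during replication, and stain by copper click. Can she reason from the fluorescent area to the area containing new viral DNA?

Fluorescence arises when replicating DNA incorporates an analog and a dye then attaches to it. Area therefore reports new DNA only where labeling works. In HEK293 and HER911, EdC yields no useful viral signal despite replication, so those lines require vinyl-deoxyuridine with the acridine orange–tetrazine AO-6MT. Her coverslips carry A549, where EdC does label viral DNA, so the inference holds. She should pulse with 2.5 µM EdC, fix, immunostain viral DNA-binding protein, and perform copper click. She can then measure the area above no-analog background within the antibody-marked compartments.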